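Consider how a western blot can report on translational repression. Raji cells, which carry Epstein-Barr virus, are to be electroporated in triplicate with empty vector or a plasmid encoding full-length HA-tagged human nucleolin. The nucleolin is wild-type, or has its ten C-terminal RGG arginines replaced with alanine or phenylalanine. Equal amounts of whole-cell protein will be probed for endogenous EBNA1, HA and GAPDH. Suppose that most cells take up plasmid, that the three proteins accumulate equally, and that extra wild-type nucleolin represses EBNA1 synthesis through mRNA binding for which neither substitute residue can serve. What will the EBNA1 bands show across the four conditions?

A western blot measures accumulated protein, so reduced synthesis becomes visible only as existing EBNA1 is degraded or diluted by growth. EBNA1 is long-lived, which makes timing relevant. However, Raji cells double roughly once a day, and dilution works even on a completely stable protein. As a rough illustration, halving synthesis would bring EBNA1 to about 63% of control after two doublings, or about 70% across a culture in which four-fifths of the cells were transfected. A harvest within hours would show little, but a usual harvest at two to three days should reveal appreciable repression, provided the cells have resumed growth.

Another possibility is that replacing ten arginines keeps nucleolin out of the nucleus, making a misplaced protein look like one that cannot bind RNA. Nucleolin's bipartite nuclear localisation signal lies between the acidic N-terminal region and the RNA recognition motifs, well away from the substitutions, and remains intact. The RGG region contributes to nucleolar accumulation, so some redistribution within the nucleus is plausible, but wholesale exclusion is unlikely. It would also leave the prediction unchanged, since both mutants are already taken to be unable to bind the mRNA productively. Endogenous nucleolin remains in all four conditions, so an inactive added protein should leave the existing level of repression in place.

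The expected blot therefore has a weaker, but still present, EBNA1 band with wild-type nucleolin, while the alanine and phenylalanine mutants both give bands about as strong as empty vector. EBNA1 will run at the same position throughout. HA will be similar in the three nucleolin conditions and absent with empty vector, and GAPDH will be even across all four.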